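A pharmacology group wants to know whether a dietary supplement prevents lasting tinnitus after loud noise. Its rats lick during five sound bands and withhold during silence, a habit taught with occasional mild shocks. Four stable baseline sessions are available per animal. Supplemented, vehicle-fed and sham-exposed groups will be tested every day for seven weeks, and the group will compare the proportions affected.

Question 1. What should happen to the shocks after exposure?

They should continue unchanged in all three groups. Use the lowest one-second current that breaks each rat's spout contact, as established in training. Punish at most half of silent licks, never in the first two seconds, with no more than two shocks per preceding band and ten per session.

Question 2. Why would switching them off spoil the comparison?

Withholding weakens once licking has no cost. Even shams would pass their baseline cutoffs, and protected rats would look affected, hiding any benefit. Limited punishment keeps controls suppressed while still allowing tinnitus-like licking.

Question 3. How should lasting cases be identified and checked?

Calculate licks per silent trial for each preceding band, and take the upper limit of the four baselines as the cutoff. Require at least one band to exceed it consistently in weeks five through seven. Check for stable shams, unchanged licking during sound, and similar hearing thresholds in positive and negative rats. This behavior does not independently verify tinnitus, and apparent recovery may include relearning.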